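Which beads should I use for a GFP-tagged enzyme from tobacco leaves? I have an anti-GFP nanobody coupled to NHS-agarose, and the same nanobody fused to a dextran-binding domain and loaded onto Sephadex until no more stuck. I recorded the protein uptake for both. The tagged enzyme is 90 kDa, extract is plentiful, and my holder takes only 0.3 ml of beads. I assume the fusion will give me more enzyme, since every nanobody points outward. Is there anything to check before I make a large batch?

Check how many nanobodies each bed contains. Dextran can fill up with so little fusion that amine-coupled beads bind about twice as much target, even though each coupled molecule performs worse.

Convert your uptake figures to nmol per ml of settled beads by dividing mg/ml by the ligand's mass in kDa and multiplying by 1,000. Use the entire fusion's mass, or you will count the anchor as extra nanobody.

Then rank the beads by that density times enzymes bound per nanobody. A nanobody has one site, so start with 0.5 for coupled and 0.75 for anchored. On those assumptions, the fusion loses whenever its density is below two thirds of the agarose's. Multiply each product by 0.09 to get mg/ml of your enzyme, then by 0.3 ml, and load 80% of that.

The efficiencies and the twofold gap are borrowed from streptavidin, so test your own beads. Overload each for 30 minutes, use GFP fluorescence to subtract flow-through and washes from input, and confirm that the enzyme elutes.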